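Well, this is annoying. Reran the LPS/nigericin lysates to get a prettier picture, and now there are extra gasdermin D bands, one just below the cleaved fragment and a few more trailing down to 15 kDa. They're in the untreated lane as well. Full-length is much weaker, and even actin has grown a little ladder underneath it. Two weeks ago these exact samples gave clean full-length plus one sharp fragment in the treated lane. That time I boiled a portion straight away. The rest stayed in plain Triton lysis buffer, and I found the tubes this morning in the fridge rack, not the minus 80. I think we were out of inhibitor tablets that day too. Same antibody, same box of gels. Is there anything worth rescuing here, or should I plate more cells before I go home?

Plate more cells. This is almost certainly proteolysis after two weeks at 4°C in Triton, probably without inhibitors. Weaker full-length GSDMD, new fragments in the untreated lane and a ladder under actin all fit, and the clean portion you boiled immediately points to storage as the cause. Adding inhibitors or boiling now won't reverse it, so don't quantify these samples.

The one thing worth rescuing is any leftover boiled portion. If it was frozen in sample buffer, it should be fine and could give you the prettier picture. Your original blot also still counts as a valid experiment.

For the repeat:

1. Plate tonight at the same density, with spare untreated and treated wells, and keep the LPS and nigericin conditions that worked.

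2. Check that you have inhibitors before stimulating. Add them fresh to cold lysis buffer, lyse on ice for 15–20 minutes, and clear for 10 minutes at 4°C. Include any floating cells, since nigericin detaches the ones you care about.

3. Set aside a little for the protein assay, then immediately heat the rest in reducing sample buffer at 95°C for 5 minutes. Freeze single-use aliquots, preferably at −80°C.

4. If there are still no tablets, lyse directly in hot 1× Laemmli buffer, about 150–200 µL per well of a six-well plate, and boil straight away. Sonicate if it is stringy, and load equal volumes from equally seeded wells. This is a good option anyway, because standard cocktails don't reliably block caspases.

You should get full-length at about 53 kDa and the sharp fragment near 31 kDa in the treated lane again. Take several exposures while you have it, since the fragment often needs longer than full-length. In the unlikely event that freshly boiled samples also show a ladder, compare direct Laemmli lysis with Triton lysis using the spare wells, and make fresh buffer. There's no reason to change the antibody or gels.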